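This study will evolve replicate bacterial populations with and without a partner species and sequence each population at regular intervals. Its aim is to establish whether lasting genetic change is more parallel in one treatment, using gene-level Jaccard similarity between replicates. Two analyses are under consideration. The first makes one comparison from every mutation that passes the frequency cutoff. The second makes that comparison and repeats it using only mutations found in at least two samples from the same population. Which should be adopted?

We will adopt the second. Mutations detected once in unshared genes enlarge the Jaccard union but not the intersection, lowering similarity. In Bacillus velezensis pellicles, removing these transients raises similarity in both treatments and leaves the difference no longer significant, so we will check our system for the same dependence. We will report both treatment gaps, testing each by permuting labels among whole populations. A gap that shrinks towards zero depended on transients, whereas a similar gap that loses significance suggests lower precision. We will claim different lasting parallelism only if persistent mutations support it.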